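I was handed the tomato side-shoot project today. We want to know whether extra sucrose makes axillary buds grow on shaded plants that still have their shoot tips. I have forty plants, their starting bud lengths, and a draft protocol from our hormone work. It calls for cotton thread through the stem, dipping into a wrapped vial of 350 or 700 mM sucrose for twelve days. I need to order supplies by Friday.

Would I believe a negative result? Not with that thread. Both doses are in the range, from 300 mM upward, where sugar can crystallize on cotton despite wrapping. I could not distinguish an unresponsive bud from an underfed one. Diluting would abandon the doses we care about, so I will change the route.

Tomato has compound leaves, so I can use the rachis, the central stalk, at the bud's node. I will leave the two leaflets closest to the stem, cut away the others, and put the fresh tip straight into a supported 1.5 mL tube of solution before air enters. I will keep it submerged, then shorten it by 0.5 cm on day seven to expose fresh tissue. Controls get the same cuts with mannitol at equal osmolarity, once I have checked that it suits tomato.

This technique comes from rose, so I need a pilot. I will weigh tubes against evaporation blanks and supply 3% of the sucrose as ¹³C-sucrose. Enrichment over water-fed stems on days four and eight would confirm stem delivery.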